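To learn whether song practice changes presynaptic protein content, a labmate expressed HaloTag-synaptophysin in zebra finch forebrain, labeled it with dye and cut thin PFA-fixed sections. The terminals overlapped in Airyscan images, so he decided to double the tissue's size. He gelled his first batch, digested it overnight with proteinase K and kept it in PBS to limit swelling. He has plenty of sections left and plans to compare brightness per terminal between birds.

Move the gels straight from polymerization into pure water, with no digestion. Proteinase K cuts the very protein that links the dye to the gel, so labeled fragments may wash out and make terminals look poorer in synaptophysin. Switching to hot SDS would still put the signal at risk. In the gel below, unsoftened brain swells only about twofold in water, which also removes the reason for using PBS.

That behavior is known from mouse brain, and results differ between labs, with some other recipes cracking in water. Treat one finch section as a trial.

1. Image a recognizable region, then anchor the section for 60 minutes in PBS containing 0.033 mg/ml acryloyl-X.
2. Make up 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide in PBS, with 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of TEMED and APS. Shake the section in it on ice for 30 minutes.
3. Cure it in a chamber at 37°C for 60 minutes, then trim the edges.
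4. Give it three 60-minute baths of room-temperature pure water.
5. Secure it in a glass-bottom well using four spots of silicone grease and a coverslip. Should it slide, use a well precoated with 0.2 mg/ml poly-L-lysine plus 1:500 Photo-Flo.
6. Find the original region by Airyscan, using a 40×/1.2 water lens and approximately 57 × 57 × 230 nm voxels.
7. Confirm that distances have roughly doubled without tears or warping. Judge retention from summed, background-subtracted signal, because the dye now occupies about eight times the volume.

If the trial passes, prepare the rest identically, register any sequential channels, segment terminals and subtract nearby background. A second dye would need concentration standards imaged under matching settings. Keep the digested batch out of the comparison, and validate nanoscale isotropy separately before making claims about terminal shape.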